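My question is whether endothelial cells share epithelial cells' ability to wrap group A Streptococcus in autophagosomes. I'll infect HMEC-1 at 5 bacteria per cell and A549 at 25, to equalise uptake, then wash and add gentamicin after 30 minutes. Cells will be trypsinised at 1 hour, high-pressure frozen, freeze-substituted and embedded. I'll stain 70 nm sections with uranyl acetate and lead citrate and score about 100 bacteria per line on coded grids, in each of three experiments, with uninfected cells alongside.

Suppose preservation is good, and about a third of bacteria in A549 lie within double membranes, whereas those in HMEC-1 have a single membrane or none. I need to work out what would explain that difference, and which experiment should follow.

I first wonder whether the method could hide a double membrane in one line. Recognising autophagosomes relies on well-preserved, adequately contrasted membranes, and freeze-substitution can leave them faint. But both samples are small mammalian cells frozen in suspension, preservation is good, and A549 shows that the structures are visible. Trypsinisation should not strip membranes from internal bacteria. Oblique sections will hide some examples, but hardly a third of roughly 300 bacteria in just one line.

Timing deserves more thought, because a snapshot assumes comparable kinetics. HMEC-1 could wrap bacteria later, or mature its autophagosomes so quickly that only one membrane remains. Rapid turnover should still leave some intermediates and visibly degraded bacteria. A delay remains possible, but with uptake matched and some bacteria already apparently free in the cytosol, there are targets available, so even a delay would be a real deficit in early capture.

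My likeliest explanation is therefore that HMEC-1 is poor at recognising these bacteria or building autophagosomes around them. Single membranes would represent endosomes or LC3-associated phagosomes, and bare bacteria would have escaped. I would claim defective early wrapping, leaving permanent inability open.

Next I would image both lines at about 1, 2, 4 and 6 hours for galectin-3, ubiquitin and LC3 around bacteria, with correlative electron microscopy because LC3 also labels single membranes. Starvation with and without bafilomycin would test general autophagy. Normal flux with galectin-positive, ubiquitin-poor bacteria would point to failed tagging, normal tagging without wrapping to a downstream defect, and later catch-up to delay.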